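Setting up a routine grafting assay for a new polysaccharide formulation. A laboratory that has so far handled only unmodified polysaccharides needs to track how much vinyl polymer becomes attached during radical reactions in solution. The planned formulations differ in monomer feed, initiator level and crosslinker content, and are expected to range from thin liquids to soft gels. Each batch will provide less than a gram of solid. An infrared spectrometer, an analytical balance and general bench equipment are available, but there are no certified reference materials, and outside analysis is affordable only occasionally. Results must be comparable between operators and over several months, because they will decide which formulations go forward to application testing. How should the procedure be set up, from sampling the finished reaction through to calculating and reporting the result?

I would use mass gain after extraction as the primary assay, with infrared as a cross-check. Crosslinked vinyl polymer resists extraction even when unattached, and as microgel can dominate the result even in pourable batches. Remove it before precipitation traps it, and report "apparent grafting".

- Quench with hydroquinone and air. Work up whole batches where possible, since gels sample unevenly.
- Dilute liquids fivefold with reaction solvent, centrifuge (start at 1,450 g for 10 minutes) and filter through a 10 to 16 µm sinter. Confirm particle removal by microscope. Wash, dry and weigh the pellet separately. If its spectrum shows polysaccharide, the filtrate may be unrepresentative.
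- Precipitate filtrates in ten volumes of nonsolvent, typically ethanol or acetone. Mince gels into the same solvent, and collect by centrifuging in tared tubes. Gels cannot be cleared of microgel, so rank them separately as total retained polymer.
- Extract with a solvent that dissolves the homopolymer but not the product for 24 to 48 hours, changing it until evaporated washings leave no residue.
- Dry at 50 °C, preferably under vacuum, until weighings agree within 0.5 mg.
- Calculate apparent grafting (%) as 100 × (final mass − starting polysaccharide mass) / starting polysaccharide mass, using dry weights.
- Ratio a vinyl polymer band (about 1730 cm⁻¹ for esters) against the backbone band near 1030 cm⁻¹, calibrating with five weighed blends.

Run a blank without monomer to measure backbone losses, and extract a physical blend to confirm homopolymer removal. If losses are appreciable, rely on infrared composition instead.

Report the mean and standard deviation of three independent reactions. Have every operator use one written method and chart a retained control sample. Spend the outside budget on checking a low and a high sample by quantitative solid-state NMR.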